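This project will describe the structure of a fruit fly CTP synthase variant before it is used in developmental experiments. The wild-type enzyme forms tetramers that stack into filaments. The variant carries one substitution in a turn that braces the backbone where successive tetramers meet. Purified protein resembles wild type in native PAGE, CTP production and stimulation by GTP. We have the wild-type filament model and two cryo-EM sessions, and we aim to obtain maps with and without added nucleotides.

Normal assay results can arise without filaments whenever the free building block catalyzes and responds to its activator. Oligomer bands likewise do not show that long polymers exist in ice. Because this substitution supports a stacking contact, tracing filaments could miss most of the protein.

**Primary analysis.** We will first blob-pick free tetramers, using a box 1.5–2 times their longest axis. A second, larger pick will target tetramer pairs. Neither will use helical symmetry.

**Supporting measurement.** We will melt both proteins side by side and calculate ΔTm = Tm(variant) − Tm(wild type). A negative value will strengthen the warning, although it could also reflect a destabilized domain.

**Decision rule.** Each nucleotide condition will be checked for solubility and screened separately. Tracing will be added only where raw micrographs or reference-free classes show filaments. Their absence will be judged against wild type frozen at identical concentration in identical buffer.

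**Limits.** The rationale rests on preliminary imaging of a different enzyme, so filaments may persist. If they are missing, a concentration series will help separate weak association from grid damage.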